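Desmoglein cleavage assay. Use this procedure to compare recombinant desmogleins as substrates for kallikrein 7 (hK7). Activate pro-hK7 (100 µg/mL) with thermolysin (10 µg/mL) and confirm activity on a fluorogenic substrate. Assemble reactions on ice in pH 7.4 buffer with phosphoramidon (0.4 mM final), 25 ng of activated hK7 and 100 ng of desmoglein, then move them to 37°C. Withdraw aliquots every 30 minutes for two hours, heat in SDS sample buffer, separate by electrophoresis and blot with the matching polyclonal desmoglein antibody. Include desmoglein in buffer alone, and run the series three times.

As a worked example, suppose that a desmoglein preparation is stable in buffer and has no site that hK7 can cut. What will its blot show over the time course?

I first ask what the reaction contains that the buffer control lacks. Besides hK7, it receives the thermolysin used for activation, about 2.5 ng alongside 25 ng of hK7. That is roughly a 1:40 mass ratio to desmoglein, ample for such a broad protease to digest it if uninhibited. The buffer control would not reveal this, so I could mistake thermolysin cleavage for hK7 activity.

But phosphoramidon inhibits thermolysin with an inhibition constant of roughly tens of nanomolar near neutral pH. At 0.4 mM, it is about ten thousand times above that value and in vast excess over the enzyme. I estimate that roughly 0.01% of the thermolysin remains free, so two hours of incubation amounts to about a second of uninhibited digestion. Competition from such dilute desmoglein is negligible, and assembly on ice limits cutting while the inhibitor binds. Inhibition would have to be orders of magnitude weaker to cause visible loss.

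I also wonder whether the added enzyme solution changes the protein's stability by shifting calcium levels, since cadherin folding depends on calcium. However, the addition is tiny, no chelator such as EDTA is used to stop the thermolysin, and phosphoramidon acts by binding the enzyme's active site. I see no meaningful difference from the control there.

I therefore expect a full-length desmoglein band of essentially constant intensity from zero to 120 minutes, with no new fragments, matching the buffer-only control.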